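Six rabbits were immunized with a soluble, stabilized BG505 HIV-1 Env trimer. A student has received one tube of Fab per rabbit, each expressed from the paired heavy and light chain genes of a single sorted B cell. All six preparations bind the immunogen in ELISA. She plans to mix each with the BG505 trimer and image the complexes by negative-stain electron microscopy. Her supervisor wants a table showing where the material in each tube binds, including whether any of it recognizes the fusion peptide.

Each tube derives from a single B cell, so it contains one antibody with one footprint. The immunogen is therefore the right probe, and the student's plan can proceed.

More would be needed with serum Fabs. In a polyclonal mixture, abundant strain-specific antibodies may obscure scarcer ones, and some antibodies break the trimer apart before others can be seen. Serum is therefore mapped separately on the immunogen and on a related trimer that the animals never received, and the results are combined. Here there is no second specificity in the tube to uncover, and ELISA has established that the only one present binds BG505. A trimer from another strain might simply fail to bind it.

The usual procedure applies.

1. Confirm that the unliganded BG505 preparation consists of intact, native-like trimers.
2. Incubate each Fab separately with the trimer, using a severalfold molar excess over binding sites.
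3. Remove free Fab by size exclusion if it crowds the background, then dilute the complex, apply it to glow-discharged carbon grids and stain it.
4. Collect images and inspect the two-dimensional classes for bound Fab and for trimer disassembly. If occupancy is poor, raise the Fab concentration. If the trimers fall apart, shorten the incubation.
5. Reconstruct each complex in three dimensions, dock an Env model and assign the footprint.
6. Check uncertain assignments by competition or by binding to epitope mutants. Negative stain can place a Fab near the fusion peptide, but it cannot identify contact residues.

The finished table should list one site for each antibody. If all six clearly bind elsewhere, the student can report that none is directed at the fusion peptide. That conclusion describes these six antibodies, as her supervisor requested, and does not extend to everything the rabbits made.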